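If you build a cartridge from DNA selected to recognise lead, you naturally assume that any lead it holds has been recognised. But in dilute buffer, unrelated DNA holds lead too. The backbone and beads offer countless unselective sites, which magnesium probably fills when you use it to clean up the separation.

Fish immunologists make a related assumption, that a swab merely carries mucus to the tube. Cotton actually loses both antibody and the defence protein C5, probably by binding them. Measure the solid and you find too much; measure the liquid and you find too little. Either way, the support has taken part.

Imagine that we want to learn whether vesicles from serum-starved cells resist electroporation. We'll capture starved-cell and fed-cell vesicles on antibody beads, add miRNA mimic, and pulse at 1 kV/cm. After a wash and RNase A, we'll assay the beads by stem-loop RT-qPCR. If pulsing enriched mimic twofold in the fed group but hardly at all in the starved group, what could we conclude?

Very little about their membranes. We're on the cartridge's side of the problem, counting what the solid holds. These beads adsorb mimic, and RNase leaves some of it intact. Our ratio is loading plus background, divided by background, so a stickier sample looks harder to load. And bare beads bind more RNA than vesicle-covered ones. If starvation merely left us with fewer vesicles per bead, we could invent a resistant membrane.

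So match the vesicle input, and block both sets of beads before adding mimic. Use poly(A) carrier RNA at 25 µg/mL for five minutes at room temperature, and leave it in. Make sure that the unpulsed signal drops in each group. Next, run 0, 1 and 3 kV/cm, since 3 loads more than the customary 1. Start discussing resistance only if the starved group still gains less mimic across that blocked series.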